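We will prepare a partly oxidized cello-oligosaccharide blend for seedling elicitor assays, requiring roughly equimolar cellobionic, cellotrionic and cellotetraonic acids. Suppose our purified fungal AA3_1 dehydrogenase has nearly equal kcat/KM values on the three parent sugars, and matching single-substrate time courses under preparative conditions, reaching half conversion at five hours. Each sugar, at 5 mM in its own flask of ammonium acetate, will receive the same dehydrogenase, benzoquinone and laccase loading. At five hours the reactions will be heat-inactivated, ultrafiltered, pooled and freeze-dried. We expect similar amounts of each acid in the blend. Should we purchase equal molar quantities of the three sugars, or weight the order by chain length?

Equal starting amounts and equal conversion should give equal amounts of the acids. The most plausible way for that to fail with cellobiose dehydrogenase is saturation: at 5 mM the enzyme may be well above KM, where rates follow kcat, so matching kcat/KM values would not ensure matching conversion. Substrate or product inhibition could also vary with chain length. But the time courses already match under preparative conditions, which accounts for those effects along with oxygen supply, mediator recycling and enzyme decay.

Might the sugars behave differently when they meet? Each reacts in its own flask, and the enzymes are heated and filtered out before pooling, so there is no real opportunity for competition or further oxidation. Any turnover during warming should be brief and similar across the three flasks.

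That leaves selective loss in the workup. The initial products are lactones, which hydrolyze to the acids in water, helped by heating, and I see no reason for a large chain length difference at the same terminal ring. All three acids are under 700 daltons and should pass readily through an ordinary protein-retaining membrane. None is volatile, so freeze-drying should retain them alike, at least partly as ammonium salts. Residual parent sugars and mediator could affect the seedlings, but they give no reason to change the starting ratio.

I therefore expect, with high confidence, about 2.5 mM acid in each flask and a roughly equimolar blend from pooling equal volumes. Purchase equal molar quantities. Since suppliers sell by mass, that means cellobiose, cellotriose and cellotetraose at about 342, 504 and 667 mg per millimole, with no further weighting for chain length.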